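In budding yeast under mild heat stress, a protein can show foci in fixed cells yet no enrichment in the granule pellet from unfixed (native) lysates, even while the granule marker Pab1 is enriched. The kinase subunit Tpk3-GFP does this after 30 minutes at 37°C. It shows at least as many foci as after 10 minutes at 46°C, but is enriched in native pellets only at 46°C. Crosslinking before lysis makes it enriched at 37°C too. Native pellets alone therefore cannot establish that recruitment to foci requires severe heat, and Pab1 cannot vouch for other proteins.

One possible explanation is that the association is fragile and falls apart during fractionation. Alternatively, fixation may create or enlarge clusters in stressed cells, which would affect both fixed images and crosslinked pellets.

When mild heat gives foci without native enrichment, crosslink before lysis. Keep unfixed material for activity assays, because crosslinking can inactivate enzymes.

1. After stress, add formaldehyde to 1% (v/v) and hold the culture in ice water for 1 hour. Treat an unstressed culture identically.
2. Quench with 0.1 M glycine, then harvest, wash and lyse.
3. Clear at 2,000 × g, then pellet at 10,000 × g, each for 10 minutes at 4°C.
4. Blot both fractions and compare pellet-to-supernatant ratios between stressed and unstressed cells. Confirm that the cytosolic enzyme Pyk1 stays soluble.

For a new protein or stress, compare native and crosslinked halves of each culture. If stress enriches the protein natively, keep native fractionation. Otherwise report both results. A difference does not identify its cause, and two negatives do not exclude foci.

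Before claiming recruitment from fixed samples, image live stressed and unstressed cells at their treatment temperatures, then fix and reimage them with identical settings. Stress-induced live foci show that fixation did not create them. If foci appear only after fixation, suspect an artefact and withhold the claim.

The crosslinking effect is established for Tpk3-GFP at 37°C, and other proteins or stresses may behave differently. Pelleting together does not prove a shared granule, and these Tpk3 foci barely overlap with stress granule or P-body markers. Native fractionation is right when it already detects enrichment, as for Tpk3 at 46°C or Pab1 at 37°C. When you see foci but no native enrichment, crosslink and image live cells before calling recruitment specific to severe stress.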